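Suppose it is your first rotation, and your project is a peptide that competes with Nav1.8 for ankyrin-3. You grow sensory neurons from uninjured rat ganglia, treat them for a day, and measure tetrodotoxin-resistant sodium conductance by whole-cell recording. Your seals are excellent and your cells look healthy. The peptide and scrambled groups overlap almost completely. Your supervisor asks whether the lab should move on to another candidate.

You cannot say yet, because an active peptide gives that same picture in resting neurons. Its effect appears after sensitization or injury, probably because ankyrin keeps newly delivered channels from being taken back inside. So repeat the 24-hour treatment, and immediately before you patch, give both groups 250 µM 8-Br-cAMP for 30 minutes at 37°C. Keep some scrambled controls unstimulated to confirm that cAMP raised conductance. That check matters, since the evidence here is limited. Then compare your two stimulated groups, where a working peptide may cut conductance by roughly a third.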